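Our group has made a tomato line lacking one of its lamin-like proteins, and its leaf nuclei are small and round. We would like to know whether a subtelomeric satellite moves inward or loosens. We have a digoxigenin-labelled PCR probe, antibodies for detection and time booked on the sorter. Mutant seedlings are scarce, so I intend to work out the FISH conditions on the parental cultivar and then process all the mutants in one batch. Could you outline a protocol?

Spend some of those mutant seedlings on a fixation pilot first. Formaldehyde at a level that suits the parent can abolish the signal in a mutant, even from an abundant satellite, so your plan could use up every plant on blank slides. Marchantia NMCP mutants are prone to this, and 0.1% is a working concentration for them. That evidence is qualitative and limited to one repeat, so tomato needs its own test.

1. Prepare 0.1%, 0.3% and 1% formaldehyde. Multiply the final volume by the target concentration and divide by the stock concentration. For 16 mL from 16% stock, you need 100 µL, 300 µL and 1 mL, respectively.
2. Fix leaves of both genotypes at each level, using the same duration and temperature. Thirty minutes under vacuum is a conventional start. Sort and hybridize them together.
3. Identify intact nuclei by DAPI, then record the fraction with signal. Count dim, diffuse signals too, since accepting only bright spots could remove the phenotype you are seeking.
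4. Pick one concentration that gives high, comparable detection and sound outlines in both genotypes. This choice matters most.
5. If the mutant stays blank, probe mutant root-tip chromosome spreads fixed in 3:1 ethanol and acetic acid. Signal there shows that the satellite is present and points to the nuclear preparation, so try less formaldehyde.
6. Check that the parent keeps its usual satellite pattern under light fixation. This cannot reveal damage confined to the mutant, so also compare nuclear size and shape in each genotype before and after hybridization.
7. Process the main batch at the chosen concentration. Compare signal volume and distance to the nuclear edge only among samples fixed alike, and give each genotype's detection rate with the results.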